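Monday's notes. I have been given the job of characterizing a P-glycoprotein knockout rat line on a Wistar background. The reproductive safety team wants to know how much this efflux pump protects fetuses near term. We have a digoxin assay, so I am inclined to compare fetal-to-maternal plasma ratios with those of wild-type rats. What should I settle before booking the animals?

I need evidence that digoxin responds at the rat placenta. In FVB mice late in pregnancy, deleting the pump lifts digoxin's maternal brain-to-plasma ratio about fortyfold and paclitaxel's fetal ratio several-fold, yet leaves digoxin's fetal ratio almost still. If rats share that behavior, I would report a working barrier as idle.

I will infuse digoxin to a plateau in a few wild-type and knockout-by-knockout pregnancies of equal gestational age, then assay fetal plasma, maternal plasma and maternal brain. A several-fold fetal rise means I keep digoxin. If neither ratio rises, I troubleshoot the knockout and assay. If only brain responds, I try paclitaxel and confirm its response in our rats.

My benchmate asks, "Why would digoxin miss the pump, and does your plan hang on the reason?"

It might slip through gap junctions, the channels connecting the mouse placenta's two barrier layers. A second transporter is less likely, and neither explanation is proven. My plan holds either way, because it tests the probe's response directly. I am booking the pilot first.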